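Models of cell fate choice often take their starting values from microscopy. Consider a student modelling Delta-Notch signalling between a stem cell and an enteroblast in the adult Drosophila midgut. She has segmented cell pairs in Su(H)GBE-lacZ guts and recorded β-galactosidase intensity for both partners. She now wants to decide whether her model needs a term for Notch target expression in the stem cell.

These data would wrongly suggest omitting the term, because Su(H)GBE-lacZ misses the stem cell's low Notch activity. She should remeasure with E(spl)mβ-lacZ, which is faint in stem cells and strong in enteroblasts. After identifying stem cells by Delta, she should take each cell's mean within an eroded mask and subtract the median of matching reporter-free cells. If adult-restricted Notch RNAi abolishes the faint signal, the term belongs in the model. The evidence is qualitative, so she should explore a range of small values instead of fixing one from the intensity ratio.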